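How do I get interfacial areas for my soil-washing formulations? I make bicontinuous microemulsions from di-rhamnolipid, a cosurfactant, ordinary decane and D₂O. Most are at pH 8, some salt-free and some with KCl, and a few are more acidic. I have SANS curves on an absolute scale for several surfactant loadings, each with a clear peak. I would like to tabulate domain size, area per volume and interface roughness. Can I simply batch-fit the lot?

Inspect each curve first. The standard tail model assumes one blurred step in scattering length density. Hydrated sugar headgroups probably add a third level, whose film-like signal lowers the fitted roughness t and raises the area S/V, even in convincing fits. Salt-free, deprotonated di-rhamnolipid may have no valid Porod region at all.

1. Fit the peak separately with the Teubner–Strey model for the period d and correlation length ξ. These are your safest numbers, although multiple scattering can lower ξ.

2. Constrain the incoherent background independently, since a floating one can swallow excess signal. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²).

3. Make the deciding plot, q⁴exp(q²t²)I against q. It should level off beyond the peak. A shoulder or rise that survives plausible changes in background and t means the model fails. Do not trim the window to hide it or expect multiple-scattering correction to remove it.

4. Integrate Q = ∫q²I dq identically for every sample. Calculate S/V = πφ(1−φ)K/Q, where φ is oil volume divided by oil-plus-water volume.

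5. Calculate a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry gives about 6–7, so higher values suggest inflation, which can reach roughly half without salt. Agreement with K/(2πΔρ²), where Δρ is the contrast, cannot exclude this, because both estimates share K.

6. Plot log d against log S/V, expecting a slope of −1, and exclude samples with pronounced shoulders. Salted or acidic samples help diagnosis, but their areas differ and cannot be substituted.

7. Given a plateau, label S/V and t apparent, and do not read small t as sharpness. Otherwise, withhold t and omit S/V or flag it as probably overestimated. Report d and ξ, optionally with the model-dependent estimate S/V ≈ 14φ(1−φ)/d.

The headgroup explanation is untested, and the bias is inferred without independent areas. Use contrast variation before assigning any shoulder to a structure.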